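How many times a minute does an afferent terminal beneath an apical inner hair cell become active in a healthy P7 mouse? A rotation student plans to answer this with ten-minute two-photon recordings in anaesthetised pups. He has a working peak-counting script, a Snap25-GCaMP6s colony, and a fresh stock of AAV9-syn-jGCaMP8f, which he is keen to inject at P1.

Ignoring false positives, measured rate equals true rate multiplied by p, the fraction of transients detected. Less indicator means fewer photons, greater relative noise and a smaller p. Recording longer or counting only labelled terminals does not restore missed peaks.

He should therefore maximise p by using the Snap25-GCaMP6s colony. Despite its newer sensor, the injection could cut his count roughly tenfold. Sparse indicator is the probable, though unconfirmed, reason. Since p may fall below one even in transgenics, he should check whether fainter terminals register fewer events.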